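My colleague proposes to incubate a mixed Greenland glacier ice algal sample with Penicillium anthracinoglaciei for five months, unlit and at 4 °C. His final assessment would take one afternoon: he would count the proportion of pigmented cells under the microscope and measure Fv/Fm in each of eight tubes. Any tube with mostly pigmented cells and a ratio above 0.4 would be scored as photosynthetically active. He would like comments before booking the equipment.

Darkness with this fungus is exactly the combination in which both criteria mislead. After five months, most cells keep their pigment and Fv/Fm stays at about 0.5, yet photosystem II electron transport is undetectable. His tubes could pass both tests with no measurable activity, because neither examines sustained electron flow.

The essential revision is a rapid light curve on every aliquot used for Fv/Fm. He should book the fluorometer for day zero as well, to obtain a baseline. After dark-adapting for no less than 5 minutes, he should step through nine irradiances from 0 to 3,480 µmol photons m⁻² s⁻¹, holding each for 20 seconds. Irradiance E, fluorescence F and saturated fluorescence Fm′ give rETR = 0.5 × E × (Fm′ − F)/Fm′, whose maximum he can follow over time.

For curves that fail to rise, concentrated cells and softer illumination are the first things to try. A filtered blank and active algae at matched fluorescence will show whether the instrument is sensitive enough.

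I recommend approving the plan once measurable transport replaces pigmentation and the 0.4 cutoff as the criterion for activity.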